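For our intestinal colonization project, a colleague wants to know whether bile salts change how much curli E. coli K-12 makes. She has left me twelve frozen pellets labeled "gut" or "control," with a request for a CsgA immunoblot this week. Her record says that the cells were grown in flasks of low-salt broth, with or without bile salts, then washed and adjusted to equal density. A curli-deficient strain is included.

Will these need extended acid treatment? Curli within intestinal tissue can stay in the well after one formic acid exposure, which is why such samples get three rounds with freezing and lyophilization. Her "gut" tubes, though, contain washed cells from broth, with no tissue present, so the ordinary preparation fits.

I will treat each pellet once with 90% formic acid in the hood, dry it in acid-compatible equipment, and resuspend it in SDS sample buffer. Then I will blot equal loads and compare CsgA monomer bands, using the curli-deficient strain to confirm specificity.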